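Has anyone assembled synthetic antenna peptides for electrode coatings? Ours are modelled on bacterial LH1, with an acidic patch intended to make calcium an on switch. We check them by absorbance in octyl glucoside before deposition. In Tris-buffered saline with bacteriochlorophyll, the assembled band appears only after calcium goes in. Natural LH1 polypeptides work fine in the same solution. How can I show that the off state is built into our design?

The usual instinct is to add plenty of chelator or cross-check in phosphate. Neither removes the likely confounder, which is ionic strength. Your saline is probably above 0.15 M, and delicate LH1 constructs can look completely off by 0.06 M. Chelator contributes more ions, while ordinary 50 mM phosphate gives around 0.12 M and precipitates calcium. Natural polypeptides can withstand salt that defeats designed ones.

Challenge the switch near 0.02 M, calculated as half the sum of each ion's molarity times its charge squared. Dissolve 435 mg Tris base with 221 mg Tris hydrochloride to make 100 mL, adding no other salt. Mix your matched peptides and pigment, then dilute the detergent stepwise from 0.9% to about 0.64%. Chill three aliquots to 4 °C: one untouched, one with 5 mM CaCl₂, and one with 15 mM NaCl as its ionic strength match. Compare assembled and free pigment.

If calcium-free aliquots assemble, your off state depends on the medium. Transfer of this effect to synthetic peptides is uncertain, so map it by gradually restoring salt.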